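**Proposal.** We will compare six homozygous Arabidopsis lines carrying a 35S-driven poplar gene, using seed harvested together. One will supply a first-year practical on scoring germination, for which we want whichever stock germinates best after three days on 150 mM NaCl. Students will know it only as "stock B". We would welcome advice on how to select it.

**Review.** This resembles designs in which a treatment can weaken the very thing being tested. Stressed cells may make less of a message or destroy it faster, and salt can deplete a 35S transcript enough to make a protective gene seem ineffective.

That misleads only someone who draws a conclusion about the gene. You want the best-performing seed, and any transcript loss will already be reflected in its performance. It may well occur, but knowing about it couldn't change the winner.

Run a plain germination comparison. Sow all six lines on 150 mM NaCl in several randomised replicate plates, count emerged radicles on day three, and use the stock with the highest mean.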